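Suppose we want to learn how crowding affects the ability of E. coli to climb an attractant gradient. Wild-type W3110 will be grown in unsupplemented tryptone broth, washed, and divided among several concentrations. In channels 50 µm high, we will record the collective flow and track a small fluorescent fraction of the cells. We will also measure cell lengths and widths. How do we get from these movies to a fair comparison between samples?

Begin with what moves a cell. Its observed velocity is its own swimming velocity plus the local flow produced by its neighbours. That flow depends on volume fraction, swimming speed, cell shape, channel height and whether cells adhere to one another. A comparison isolates one factor when the preparation leaves the others alike.

This condition can fail when one sample is elongated with cephalexin, because the drug can markedly increase clumping in wild-type cells. Shape and adhesion then change together, which is why such work starts from the Antigen 43 deletion, Δflu, and includes a check of dispersal. Here the broth is unsupplemented, and every sample is a dilution of the same stock. No sample has drug-induced stickiness. Deleting flu also makes little difference to collective motion or chemotaxis in untreated W3110, so the ordinary calculation applies to the parent.

1. Treat a cell as a cylinder with rounded ends. For total length L and width w, its volume is V = πw²(L − w)/4 + πw³/6.
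2. With n cells per unit volume, the volume fraction is φ = n⟨V⟩, where the brackets denote an average. Since all samples share ⟨V⟩, dilution alone sets φ.
3. Obtain the velocity field u from each movie and subtract its mean. The strength of collective motion is U = √⟨|u − ⟨u⟩|²⟩.
4. Swirls have no preferred direction, so their direct contribution to displacement averages out over many tracks. The chemotactic drift is therefore the summed displacement along the gradient divided by the summed tracking time.
5. Confirm that the drift is near zero without attractant. Divide the drift in the gradient by that day's dilute swimming speed to compare cultures.

Keep the wild type, hold the gradient and channel height fixed, and plot U and the scaled drift against φ.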